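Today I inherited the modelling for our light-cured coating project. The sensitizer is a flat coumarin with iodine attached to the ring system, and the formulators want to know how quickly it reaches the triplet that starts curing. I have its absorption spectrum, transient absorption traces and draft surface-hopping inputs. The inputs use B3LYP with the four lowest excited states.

The iodine sits directly on the π system, so excitations from its in-plane lone pair should provide far stronger spin–orbit coupling than the ππ* states share. Four states probably miss them. They also involve charge transfer, which B3LYP may place an electronvolt too low even with the absorption right. I will extend an ADC(2) calculation up to these nπ* and the C–I σ* states, require my functional to approximate their energies, and include them in the trajectories. This reasoning comes from BODIPYs, so I must confirm it with the coumarin's own couplings.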